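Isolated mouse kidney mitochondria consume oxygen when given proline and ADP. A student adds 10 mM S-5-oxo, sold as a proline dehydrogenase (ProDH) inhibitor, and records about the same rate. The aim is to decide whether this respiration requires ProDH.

**1. Does the unchanged rate exclude ProDH?**

No. This dose slows proline respiration in mouse liver mitochondria, yet has essentially no effect in kidney, even when ProDH is doing the work. A negative result means little until the inhibitor has been validated in that tissue.

**2. Which experiment would answer the question?**

Titrate tetrahydro-2-furoic acid (THFA), which is effective in both tissues, through 2, 5 and 10 mM. Use 2 mM ADP and a constant 5 mM proline, because substrate and inhibitor compete. Exclude glutamate, malate and succinate, which obscure proline's own contribution. Dose-dependent slowing supports ProDH involvement. Confirm it by measuring enzyme activity in permeabilized mitochondria at matched inhibitor doses.

**3. Can the student conclude that S-5-oxo cannot enter kidney mitochondria?**

No. It also appears weak after permeabilization, so poor entry is unlikely to be the whole explanation. The tissue difference is unexplained and rests on limited evidence. The student can check it by testing liver and kidney side by side.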